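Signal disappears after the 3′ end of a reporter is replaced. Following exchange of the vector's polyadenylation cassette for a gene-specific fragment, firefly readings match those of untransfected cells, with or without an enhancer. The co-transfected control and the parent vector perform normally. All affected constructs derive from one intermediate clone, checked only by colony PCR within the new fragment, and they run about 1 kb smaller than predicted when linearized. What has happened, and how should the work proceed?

The intermediate clone most likely carries a deletion that removed part of the luciferase gene, and every derivative inherited it. That explains both the missing kilobase and the complete loss of signal, since poor polyadenylation alone usually leaves some activity. PCR within the new fragment showed only that the fragment was present.

There are three possibilities, in order of likelihood.

1. The exchange removed coding sequence, through an overlooked restriction site, a misplaced primer or an unintended assembly overlap. Check the design against the parent sequence and correct it before repeating anything.

2. The plasmid recombined in bacteria. Repeats at the deletion boundaries would point to this, and rebuilding in a strain such as NEB Stable at 30°C should help.

3. The deletion removed the promoter or the new polyadenylation signal instead. This also requires rebuilding, but luciferase itself would be intact.

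Send the intermediate, one derivative and the parent for whole-plasmid sequencing, which should distinguish these within a few days. For a same-day answer, digest the parent and intermediate side by side with enzymes that cut within and around luciferase. Further transfections with the current constructs will add nothing, and their results say nothing about the enhancer.

Rebuild from the verified parent, or screen sibling colonies if the design proves sound. Preserve the luciferase stop codon and include 100 to 200 bp of genomic sequence beyond the cleavage site, because a fragment ending where the cDNA ends lacks the downstream element needed for efficient processing. Screen across both junctions, sequence the whole plasmid, and confirm that it produces light before adding enhancers. Those can be recovered from the existing constructs if their sequences are correct.

If a fully verified rebuild is still dark, use 3′RACE and RT-qPCR on DNase-treated RNA to check cleavage and abundance. Restoring the vector's polyadenylation cassette downstream of the fragment is a useful comparison, since rescue implicates faulty processing, while continued silence suggests repression by the UTR.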